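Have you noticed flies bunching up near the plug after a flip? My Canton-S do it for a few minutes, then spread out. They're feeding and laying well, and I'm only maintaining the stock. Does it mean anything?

That's normal behavior, and it doesn't mean anything is wrong. Flies climb when they're knocked down or jostled, a startle response called negative geotaxis, and a flip is just the sort of disturbance that sets it off. They run upward until they reach the plug, collect there because they can't go any farther, and wander off as they settle down. It's the same response people use in climbing assays, and healthy Canton-S generally do it briskly.

How obvious it is can vary from one flip to the next. Young flies climb faster than old ones, a firmer tap gets more of them moving, and overhead lighting can add to the effect because startled flies also head toward light. A well-populated vial makes the cluster look more dramatic, too. Since yours spread out within a few minutes and are feeding and laying well, there's nothing to test or change.

For maintenance, carry on with your usual schedule. Flipping about every two weeks at 25°C, every three at room temperature, or every four to five at 18°C works well, with the cooler option handy if you won't need the stock for a while. Around 20 to 30 adults is plenty to start a fresh vial without overcrowding the larvae. Keep the previous vial as a backup until you can see larvae working the new food.

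The only practical nuisance is that flies sitting by the plug are the first to escape or get squashed. Have the new vial labeled and open, tap the old one down on a mouse pad, then pull the plug and join the mouths straight away. Once they're across, give the new vial another light tap just before you plug it, which buys you a second or two before they head back up.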